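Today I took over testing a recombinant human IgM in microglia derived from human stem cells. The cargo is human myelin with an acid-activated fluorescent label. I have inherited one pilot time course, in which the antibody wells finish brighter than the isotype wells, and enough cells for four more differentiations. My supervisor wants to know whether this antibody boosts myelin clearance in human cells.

Calling the pilot a boost could mistake a fall in the control for a rise with our antibody. If the isotype happened to halve uptake, an antibody that did nothing would appear to double it. I need vehicle wells to tell these possibilities apart.

I'll put test antibody (T), isotype (C) and vehicle (V) on every plate, all with cells and myelin. I'll match buffers, remove preservatives and run both antibodies at 20 and 80 µg/mL. Enhancement may need complement, so the medium gets 0.5% serum that has not been heat-inactivated.

Since the curves may separate late, I'll image every two hours for 24 hours, subtract background and take the area under each curve. Each differentiation then gives me T/V, C/V and T/C at each dose. I'll calculate confidence intervals from the four log ratios, transform them back and report all three comparisons. I'll also test each antibody's vehicle-normalized dose slope against zero.

The decision rests on T/V, whose whole interval must exceed 1 before I write that uptake increased. Specificity requires T/C to pass as well. If T/C passes alone, stimulation is unproven, and C/V will tell me whether suppression explains the gap.

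Should the isotype depart from vehicle, I'll try a second nonbinding IgM. The evidence for suppression is narrow and its mechanism is unknown, so I can't borrow a correction factor for these cells.

If I find enhancement, I'll check that it disappears with unrelated membranes and shrinks with Fc blockade. Cytochalasin D will confirm internalization, although it can't establish stimulation because it stops basal uptake too. Finally, I'll measure CNPase in lysates with both controls present. I'll work out C/V afresh for each readout and duration, since a control that looks neutral in an early lysate may still lower later fluorescence.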